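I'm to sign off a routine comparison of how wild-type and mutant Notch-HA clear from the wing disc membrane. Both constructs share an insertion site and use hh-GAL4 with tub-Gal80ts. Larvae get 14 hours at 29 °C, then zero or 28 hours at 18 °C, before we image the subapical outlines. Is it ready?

We're inspecting a protein's destination after lifting repression, which can fail if we look too soon. Cells probably switch on at different times, and their product needs time to travel. After a two-hour pulse, Notch is detectable only in scattered cells, in perinuclear endoplasmic reticulum. That suits a single-cell chase, but would leave me no outlines to score.

Our pulse lasts 14 hours, though, which is long enough to establish the subapical honeycomb. That is the pool whose disappearance we want to see, and 28 hours is a suitable chase. I'll approve the plan as written, with both genotypes imaged at the same settings and each compared with its own starting signal.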